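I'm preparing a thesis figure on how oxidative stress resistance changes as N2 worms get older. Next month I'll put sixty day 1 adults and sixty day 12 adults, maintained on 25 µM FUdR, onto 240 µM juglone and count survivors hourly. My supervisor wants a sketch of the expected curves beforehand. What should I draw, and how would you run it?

Add day 3 and tentatively draw it surviving longest, then day 12, with day 1 dying first. Your two ages alone could hide both the rise and the decline. Leave the time axis schematic until you have piloted this, as the ranking comes from one lab and results elsewhere are mixed.

Challenge days 1, 3, 5, 8 and 12 together, and quantify decline from whichever performs best. Include paraquat and heat to see whether the reversal is peculiar to juglone. Keep the mechanism open, since uptake differences are untested and defenses may truly improve early on.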